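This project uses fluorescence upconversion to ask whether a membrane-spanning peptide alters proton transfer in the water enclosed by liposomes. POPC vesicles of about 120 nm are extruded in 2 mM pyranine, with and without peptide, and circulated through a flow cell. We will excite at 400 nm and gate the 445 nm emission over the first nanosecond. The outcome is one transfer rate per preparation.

Our baseline will be measured on peptide-free, dye-loaded vesicles, with every preparation gel-filtered immediately before scanning. Borrowing the bulk rate of 9 ns⁻¹ could credit the peptide with a roughly twofold slowing that comes from entrapment, probably through dye contacting lipid. Early decays will be fitted by reconvolution, with the rate free and initialized at 5 ns⁻¹, a provisional figure that our control will check. Bulk-like kinetics will prompt refiltration, since escaped dye conceals the slower population. Any claim about the bilayer surface will require lipid-tethered dye, because enclosed pyranine does not reliably sense transfer there.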